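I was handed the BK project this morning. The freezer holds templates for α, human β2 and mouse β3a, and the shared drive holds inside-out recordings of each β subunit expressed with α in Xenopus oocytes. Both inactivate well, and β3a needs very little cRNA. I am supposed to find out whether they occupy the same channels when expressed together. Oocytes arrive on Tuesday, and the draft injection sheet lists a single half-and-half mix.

That sheet needs changing first. Working at low doses alone says little about how β3a competes. An equimolar mix will look essentially like β2, with almost no tail, because β2 has an advantage of roughly fourfold or more. Speed cannot be the reason, since mouse β3a inactivates two to three times faster. The cause is unknown, and I shouldn't expect fresh cRNA or a different α dose to cure it.

I'll keep β2:α near 1:1 and inject β2:β3a at 1:4, 1:8, 1:12 and 1:24, plus each β alone. I'll transcribe the cRNAs side by side and stay with those stocks and one oocyte batch. Then one factor, s, can convert injected amounts into the effective β2 fraction: p = sQ2/(sQ2 + Q3). With raw ratios, my fits might not even converge.

Intermediate tails could come from shared channels or separate populations, so I need digestion too. I'll give inside-out patches timed pulses of 0.05 mg/ml trypsin in zero calcium, testing between pulses at +160 and then −160 mV in 10 µM calcium. Steady current divided by its fully digested value gives f(t).

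I'll fit the controls with f = [1 − exp(−t/τ)]^n, looking for n near four as support for full occupancy. β2 should digest about seven times more slowly, and without distinct rates this test won't work.

With a = exp(−t/τ2) and b = exp(−t/τ3), random mixing predicts f = [1 − pa − (1 − p)b]^4, and segregation predicts f = p(1 − a)^4 + (1 − p)(1 − b)^4. Each model gets all ratios at once with only s free. I'll inspect residuals at every ratio, because one s must serve throughout.

As checks, slow tail amplitude against f should curve for mixing and be nearly straight for segregation. I'll also collect at least 40 sweeps per single channel near 1:8. Immediate, reduced-conductance tail openings appear almost always with β3a and never with β2, so intermediate frequencies would indicate coassembly. Even then, I won't have proved independent assembly.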